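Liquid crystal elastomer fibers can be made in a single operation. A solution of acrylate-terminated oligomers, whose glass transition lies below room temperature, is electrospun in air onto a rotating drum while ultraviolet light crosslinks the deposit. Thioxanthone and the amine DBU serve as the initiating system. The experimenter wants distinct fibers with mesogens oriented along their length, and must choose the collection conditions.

Begin by warming the drum surface to about 50 °C, staying below the uncured oligomer's clearing point. Cooling seems the natural way to slow fusion and relaxation, but these fibers remain soft until crosslinked, so rapid gelation is the priority. Warmth apparently speeds curing more than flow, probably through faster propagation, more mobile reactive ends and weaker oxygen inhibition. Both shape and alignment can improve. The evidence is limited and qualitative, so spin heated and unheated mats, wash them in dichloromethane, and compare them by electron and polarized microscopy.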